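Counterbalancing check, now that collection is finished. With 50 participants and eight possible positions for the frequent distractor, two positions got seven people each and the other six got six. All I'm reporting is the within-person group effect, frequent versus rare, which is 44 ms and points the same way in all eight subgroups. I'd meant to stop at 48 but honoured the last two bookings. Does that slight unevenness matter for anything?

No, it doesn't matter for what you're reporting. Keep all 50 participants and analyse as planned.

Counterbalancing is there to stop an inherently easy or hard screen position from masquerading as an effect of distractor frequency, and yours does that job. Two positions each contribute 14% of the sample and the others 12%, against an ideal of 12.5%. Even if the effect were 30 ms larger in those two subgroups than in the rest, the imbalance would move your 44 ms by less than 1 ms. The effect also points the same way in all eight subgroups, which is good evidence that no single position is producing it.

Going past 48 is harmless too. Extra participants inflate false positives when the decision to continue depends on the results, and yours depended on the booking diary.

For the write-up, I'd do the following:

1. Report the paired comparison on all 50, with its 95% confidence interval and effect size. It needs no weighting or correction.
2. Describe the allocation in the methods, for example: "The frequent distractor location was counterbalanced across participants, with six or seven assigned to each of the eight positions. We planned to test 48 participants and tested 50 because two further sessions had already been booked."
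3. If you preregistered 48, note the deviation and give the result for the first 48 tested in a footnote. Otherwise, the methods statement is enough.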